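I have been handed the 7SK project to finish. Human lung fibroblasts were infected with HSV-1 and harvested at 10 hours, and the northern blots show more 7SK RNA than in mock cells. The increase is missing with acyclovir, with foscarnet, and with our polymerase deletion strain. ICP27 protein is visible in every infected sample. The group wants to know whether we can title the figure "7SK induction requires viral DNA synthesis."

My three blocks share a side effect. Each leaves fewer templates and therefore much less viral RNA, so a response to the amount of expression could vanish in all three. An ICP27 band cannot establish equal expression.

What I need most is a virus that cannot replicate but still transcribes heavily. An existing ICP4 mutant fits because it overproduces immediate-early RNA. I'll run it beside mock, wild type and the three blocks, checking genomes by qPCR and 7SK by both northern blot and RT-qPCR.

I'll also sequence every condition, adding spike-ins to equal amounts of total RNA before ribosomal depletion and checking that rRNA is steady. Viral abundance is viral reads divided by spike-in reads, times one million. Library size would mislead me because host shutoff varies.

If the mutant raises 7SK without amplifying its genome, replication is not strictly required, although I won't have proved that RNA amount is the cause. If it fails, our title stays unsupported until some nonreplicating infection reaches the viral RNA level of an inducing one.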